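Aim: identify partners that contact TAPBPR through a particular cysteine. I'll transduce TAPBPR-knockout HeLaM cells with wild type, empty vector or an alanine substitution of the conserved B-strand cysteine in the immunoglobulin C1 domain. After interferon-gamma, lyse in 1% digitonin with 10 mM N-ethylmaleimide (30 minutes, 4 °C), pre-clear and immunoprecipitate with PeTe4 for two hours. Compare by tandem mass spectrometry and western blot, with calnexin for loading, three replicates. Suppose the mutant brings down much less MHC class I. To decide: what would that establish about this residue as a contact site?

I first need to ask what this cysteine normally does. The conserved B-strand cysteine of an immunoglobulin C1 domain pairs with the F-strand cysteine, forming the buried disulfide that pins the two sheets together. It is therefore poorly placed to touch a partner. Alanine removes that bond and leaves the other cysteine unpaired in the oxidising ER, inviting misfolding, incorrect disulfides and degradation. Since this domain helps TAPBPR grip MHC class I, such damage could easily account for the whole loss.

Then I consider the handling. Cold digitonin is mild, and N-ethylmaleimide caps free thiols without breaking existing disulfides, so neither should harm wild type much, although capping the orphaned cysteine could further disturb an already loose mutant domain. PeTe4 matters more, because it recognises folded TAPBPR. If the mutant is scarcer or its epitope is disturbed, I will capture less bait and therefore less class I. Calnexin would show only that I used equal lysate. Even equal bait recovery would not prove that the C1 domain is intact, since an epitope elsewhere could survive.

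I would conclude that reduced class I recovery establishes nothing about this residue as a contact site. The likeliest reading is that TAPBPR needs its structural disulfide to fold and function. I would blot TAPBPR in the input and immunoprecipitate with an antibody that recognises denatured protein, normalise class I to recovered bait, and look for aberrant disulfide-linked species on a non-reducing gel and extra chaperones in the mass spectrometry. Mutating the F-strand partner should give a similar defect. To find partners that depend on an available cysteine, I would instead mutate the unpaired C94 in the N-terminal region, and look for selective loss of a partner while expression, PeTe4 recognition and class I binding are preserved.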